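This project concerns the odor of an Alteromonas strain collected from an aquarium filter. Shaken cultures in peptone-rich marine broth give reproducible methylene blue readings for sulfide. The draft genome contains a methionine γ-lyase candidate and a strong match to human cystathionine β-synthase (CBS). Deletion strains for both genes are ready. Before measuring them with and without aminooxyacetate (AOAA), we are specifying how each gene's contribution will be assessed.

**Gene assignment.** The CBS match will be checked for annotation as CysK or CysM. Both remove sulfide by joining it to O-acetylserine, and both use the pyridoxal phosphate cofactor targeted by AOAA. Calling the match a producer from similarity alone could reverse our prediction.

**Primary outcome.** For every condition, calculate R = (sulfide/OD600) ÷ (sulfide/OD600 of untreated wild type), keeping readings within the standard curve.

**Expected directions.** If the match is CysK and the lyase keeps supplying sulfide, R should exceed 1 both with 50 μM AOAA and after cysK deletion. Neither the peptone nor the modest dose justifies predicting no change. Deleting the main producer should bring R well below 1.

**Decision rule.** Assign the gene a consuming role if inhibition and deletion both raise R and complementation reverses the deletion's effect. Little further response to AOAA in that mutant would support CysK as the target.

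**Limits.** Support for this mechanism is indirect and confined to *Shewanella oneidensis*, so we assume no effect size. AOAA will be titrated because higher doses may also inhibit the lyase.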